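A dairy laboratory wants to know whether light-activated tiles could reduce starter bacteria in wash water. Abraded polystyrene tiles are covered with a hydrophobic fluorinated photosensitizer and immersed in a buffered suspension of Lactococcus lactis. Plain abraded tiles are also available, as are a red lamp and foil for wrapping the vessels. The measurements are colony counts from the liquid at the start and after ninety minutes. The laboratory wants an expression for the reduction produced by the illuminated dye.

Begin with the ways in which a cell can disappear from the count. It can be lost without light, chiefly by sticking to a tile. It can be damaged by the lamp's light or heat, or it can be killed through the sensitizer.

If these act independently, their surviving fractions multiply. Defining L = log10(initial count / final count) turns that product into a sum. Let B be the dark loss with bare tiles, C the dark loss with coated tiles, H the lamp damage and P the photosensitized effect. Then:

L(bare, dark) = B

L(bare, lit) = B + H

L(coated, dark) = C

L(coated, lit) = C + H + P

B and C need separate symbols because the coating replaces the surface that cells touch. Subtracting the lit bare control from the lit coated run gives P + C − B, which equals P only if both surfaces lose cells equally.

Although one might expect a hydrophobic layer to capture more cells, a fluorinated coating can bring C close to zero while B is large. The subtraction then gives P − B. If bare tiles remove half the cells, killing is understated by 0.3 log.

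To isolate P, compare each surface with itself. The coated pair differs by H + P and the bare pair by H, so:

P = [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]

Measure all four terms at least in triplicate, matching roughness, tile area, aeration, temperature and timing. If C and H are negligible, P is simply L(coated, lit), and B is reported separately.

C must be measured, because the evidence that it shrinks is limited to liquid counts with one strain and coating. If it is substantial, or light might promote attachment, recover and plate the attached cells and compare total survivors.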